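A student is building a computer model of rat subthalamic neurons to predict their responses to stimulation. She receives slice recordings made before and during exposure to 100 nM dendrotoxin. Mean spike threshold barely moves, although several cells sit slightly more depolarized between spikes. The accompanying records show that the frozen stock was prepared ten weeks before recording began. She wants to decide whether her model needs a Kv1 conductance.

**Question 1. Do these recordings justify leaving the conductance out?**

They do not yet justify it. Dendrotoxin can apparently weaken in the freezer, making stock older than about four weeks suspect. Incomplete block would lead her to fit too little Kv1 conductance, and her stimulation predictions would inherit that error.

**Question 2. What should she request before fitting?**

She should have the same batch tested, on the original rig, for lowered threshold in large deep cerebellar nuclear neurons. This matters more than the age guideline, which has little evidence behind it. Success supports the dataset. Failure leaves its validity unknown and calls for new recordings with fresh toxin.

**Question 3. If the batch works, can she fit the unchanged threshold?**

She first needs spikes recorded with steady current restoring the baseline interspike voltage. Depolarization inactivates sodium channels, pushing threshold upward and potentially cancelling a true fall of 1.5 to 4 mV. Dropping the conductance is defensible for somatic firing only if confidence intervals for matched threshold and firing rates rule out effects that matter.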